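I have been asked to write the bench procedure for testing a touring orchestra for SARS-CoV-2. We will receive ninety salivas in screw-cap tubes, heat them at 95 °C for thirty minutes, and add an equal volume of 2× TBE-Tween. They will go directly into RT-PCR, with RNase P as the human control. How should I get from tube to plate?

With no cleanup, whatever I pick up reaches the enzymes. Passengers like that can weaken a signal even when plenty of target is present. I remember that blood glutathione reads low after a chloroform wash, probably because a little solvent follows it into the enzyme assay.

Saliva's passengers include particles, which are probably inhibitory. My habit of vortexing before pipetting could raise threshold cycles and send an infected player on stage.

I will specify mixing once, at buffer addition, followed by at least five minutes upright and untouched. Then 5 µL of upper liquid goes into 15 µL of master mix. Other groups have had varying results, so I will first compare this with vortexing, using individual spiked negatives. The procedure must also warn that a settled sample can still lose its viral signal with normal RNase P. Any symptomatic player who tests negative will get a swab or an RNA extraction.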